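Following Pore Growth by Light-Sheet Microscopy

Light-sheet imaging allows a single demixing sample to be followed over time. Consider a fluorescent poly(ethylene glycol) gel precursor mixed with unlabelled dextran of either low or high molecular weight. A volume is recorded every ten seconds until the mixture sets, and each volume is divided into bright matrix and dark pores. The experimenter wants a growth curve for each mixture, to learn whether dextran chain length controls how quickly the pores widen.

The telling detail is that the label marks the matrix material wherever it lies, including any droplets caught inside growing pores. A distance transform measures to the nearest bright voxel and therefore stops at these correctly classified droplets. For a spherical pore of diameter D with a central droplet of diameter d, the largest inscribed diameter is (D − d)/2. An 80 µm pore holding a 4 µm droplet thus reads as 38 µm. Should only one mixture trap droplets, its growth will seem to stall.

Examine the late volumes first. At each time point, label the bright components in three dimensions, because two-dimensional filling would erase true struts. Review those at the image border individually. Reassign fully surrounded islands to the pore phase in a second mask, reserving the first for phase fractions, and draw growth curves from both. A lag that disappears was caused by inclusions.

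The argument for filling is geometric, and experimental support is sparse. Verify it with manual wall-to-wall measurements in volumes with and without droplets. Omit it when the quantity sought is clearance around fixed obstacles.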